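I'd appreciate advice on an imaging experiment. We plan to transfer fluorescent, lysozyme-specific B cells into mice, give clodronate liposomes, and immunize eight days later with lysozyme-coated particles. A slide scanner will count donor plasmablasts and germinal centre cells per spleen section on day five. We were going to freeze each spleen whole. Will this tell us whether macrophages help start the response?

Save a weighed piece of each spleen before freezing. A section may contain fewer responders because the organ contains fewer B cells of every kind.

A large overall loss occurs in CD4-depleted mice immunized with sporozoites eight days after clodronate, where plasmablasts alone among donor subsets are depleted beyond it. Other laboratories' results are mixed, and your immunogen is different, so treat the following as a starting point.

First, bead-count lymphocytes and B cells in the saved piece, scale to whole-spleen weight, and report the comparison with empty-liposome controls.

Second, add a general B cell stain to your sections. If totals are lower, score 100 × donor subset cells ÷ all B cells across the same whole sections. Include the red pulp so that you don't miss plasmablasts.

Third, follow any overall loss with 3–4 unimmunized recipients per treatment. Donor cells may not track the pool, and equal donor frequencies would be evidence that they do.

Keep cells per section if B cell abundance holds steady. If donors and pool decline together, judge the response on the percentages.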